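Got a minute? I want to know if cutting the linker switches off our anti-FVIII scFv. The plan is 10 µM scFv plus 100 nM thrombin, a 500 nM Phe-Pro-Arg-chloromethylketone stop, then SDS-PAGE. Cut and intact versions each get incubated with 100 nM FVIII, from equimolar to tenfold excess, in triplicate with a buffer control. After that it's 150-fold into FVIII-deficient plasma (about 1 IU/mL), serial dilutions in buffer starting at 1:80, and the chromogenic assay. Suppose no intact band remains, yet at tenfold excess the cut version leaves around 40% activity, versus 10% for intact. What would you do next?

Carried-over chloromethylketone could inhibit the assay proteases, but 500 nM becomes at most 50 nM with FVIII and about 4 pM after both dilutions. That is far too little to explain 60% inhibition. Surviving thrombin could activate FVIII and let it decay, but a fivefold excess of fresh inhibitor should stop it rapidly.

Uncut scFv deserves a check because tenfold excess magnifies traces. However, inhibiting 60% of 100 nM FVIII needs at least 60 nM, or 6% of the input, which a well-loaded gel should show.

SDS also separates noncovalent partners, so the gel proves cleavage without showing that VH and VL part in solution. At 1 µM they can readily remain paired as an Fv, further stabilised by FVIII. Some dissociation during dilution could then give the intermediate activity.

The likeliest reading is that cutting weakens inhibition without abolishing it, because the domains still associate. Next, run the cut material on size exclusion, separate VH from VL, and assay each alone and remixed, alongside a stopped-thrombin blank. Inactive single domains that inhibit when remixed would confirm this, and a complete switch would then require a weaker VH–VL interface.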